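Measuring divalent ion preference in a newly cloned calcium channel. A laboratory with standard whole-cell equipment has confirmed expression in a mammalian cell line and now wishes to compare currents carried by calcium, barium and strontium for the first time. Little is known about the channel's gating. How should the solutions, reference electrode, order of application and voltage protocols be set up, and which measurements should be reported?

Compare all three ions at equal concentration within each cell, using full current-voltage curves because each ion shifts gating differently.

1. Use (in mM) 10 divalent chloride, 135 TEA-Cl and 10 HEPES outside (pH 7.4), with 120 caesium methanesulfonate, 10 EGTA, 10 HEPES, 5 CsCl and 4 MgATP inside (pH 7.2).
2. Ground through a 3 M KCl agar bridge and correct for junction potentials.
3. Bracket barium and strontium with calcium to track rundown, alternating their order between cells.
4. Hold at −100 mV and apply 200 ms steps from −80 to +60 mV in 10 mV increments every 10 seconds, waiting longer if recovery is incomplete. Rarely, barium currents alone shrink with repeated identical steps despite longer rests, skewing the curves. If so, try 50 ms at −200 mV immediately before each step, watching the leak. If that steadies them, use it for all three ions.

Report peak current and maximal conductance relative to calcium, activation midpoint and slope, inactivation and apparent reversal potential for six or more cells. Current ratios do not measure relative permeability.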